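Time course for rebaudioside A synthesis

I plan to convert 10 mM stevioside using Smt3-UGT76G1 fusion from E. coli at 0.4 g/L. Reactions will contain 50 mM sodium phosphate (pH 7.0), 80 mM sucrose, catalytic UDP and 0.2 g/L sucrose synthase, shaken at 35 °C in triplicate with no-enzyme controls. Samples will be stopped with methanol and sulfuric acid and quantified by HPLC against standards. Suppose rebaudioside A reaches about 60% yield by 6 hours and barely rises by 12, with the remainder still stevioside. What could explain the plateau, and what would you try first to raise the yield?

Let's start with the balance. We have made 6 mM product and used about 6 mM of our 80 mM sucrose, so donor is plentiful, and glucosyl transfer is favourable enough that equilibrium is an unlikely limit. The acidic stop could hydrolyse glycosides, but finding all the remainder as stevioside argues against that.

Could Smt3 be obstructing the enzyme? It might change the starting rate, but it is there from the first minute, and the fusion has already managed many turnovers. A constant handicap would give us a slower climb, so it explains a stall poorly.

We need something that changes over hours. Warmth and shaking against an air surface can inactivate either enzyme. Any E. coli phosphatases carried over can also drain our small UDP pool, especially in crude preparations. Accumulating fructose and rebaudioside A could slow things, but near-complete arrest with 4 mM substrate left would take strong inhibition.

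Our likeliest explanation is lost enzyme activity, with UDP loss next. We would first add fresh UGT76G1 fusion at 6 hours, alongside portions given sucrose synthase, UDP or buffer alone. Whichever restarts conversion is what we feed, and if none does, we test them together and check product inhibition. Gentler shaking at 30 °C may also help, and the tag can stay on.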